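To estimate how much evolution is adaptive, geneticists compare variation within a population against fixed differences. They often discard very common variants. But without recombination, beneficial mutations drag mildly harmful ones to high frequency. Discard those, and you lose the evidence of that dragging and credit too much to adaptation.

Now think of brain scanning, where frames spoiled by head movement are deleted. Someone who lost many frames can have perfectly ordinary motion in those remaining, so you must also ask how much was removed. These cases share a logic: the excluded part differs from the rest, and the survivors can't tell you about it.

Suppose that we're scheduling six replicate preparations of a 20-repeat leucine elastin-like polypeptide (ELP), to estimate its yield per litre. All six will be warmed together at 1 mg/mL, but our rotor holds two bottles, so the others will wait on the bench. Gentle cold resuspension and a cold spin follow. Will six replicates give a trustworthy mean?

Notice that every replicate passes through the same exclusion. Replication averages out scatter, but it preserves a loss common to all samples. Our cold pellet is the discarded variants, and our supernatant is the tidied scan. If product stays in that pellet, the mean will be low, and unequal waits may add differences that we'd attribute to the cultures.

Here is something the analogies couldn't tell you. Short, hydrophobic ELPs can stay aggregated far below the temperature where they assembled, although longer ones redissolve. This construct assembles around 15–20 °C, so the bench counts as warm. Laboratories disagree about the problem, so check a pilot pellet and supernatant on a gel. Then keep bottles on ice and warm only two at a time. Spin promptly, chill immediately, stay below about 0.4 mg/mL where practical, and schedule at least 30 minutes of bath sonication on ice before every cold spin.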